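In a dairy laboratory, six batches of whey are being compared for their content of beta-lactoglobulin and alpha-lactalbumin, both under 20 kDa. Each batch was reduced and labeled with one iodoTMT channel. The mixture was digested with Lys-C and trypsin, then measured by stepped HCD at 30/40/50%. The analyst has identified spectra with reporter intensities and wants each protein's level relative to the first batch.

Start from how a reporter signal forms. For spectrum s and channel c, intensity is approximately I(s,c) = k(s) × A(c), where A is the protein amount and k covers ion sampling, tag count and reporter release.

The tags behave alike chemically, so k is shared across channels. It cancels in a ratio, provided the reporters rise above noise.

That condition often fails for intact proteoforms, where sequencing energies make k very small. Surviving ratios can be right while most tagged identifications have gaps. Such samples call for separate scans, using 80% HCD for reporters and 25% CID for sequence.

This whey, however, was cut into peptides before injection. Ordinary stepped HCD releases their reporters efficiently, so the existing spectra are suitable.

Summing over a protein's spectra gives ΣI(s,c) = A(c) × Σk(s), and therefore A(c)/A(1) = ΣI(s,c)/ΣI(s,1).

The analyst should select unique cysteine-containing peptides with little co-isolation, correct for tag impurities and loading, sum each channel, and divide by the sum for the first batch.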